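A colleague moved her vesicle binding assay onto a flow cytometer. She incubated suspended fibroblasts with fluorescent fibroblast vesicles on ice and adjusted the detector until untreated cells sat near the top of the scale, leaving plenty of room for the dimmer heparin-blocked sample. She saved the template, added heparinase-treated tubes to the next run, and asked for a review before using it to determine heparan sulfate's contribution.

Each cytometer event reports the fluorescence of a cell's attached vesicles, but only until the detector reaches its limit. Brighter cells then pile up at the maximum. This template assumes that digestion will imitate heparin, yet native heparan sulfate can hinder attachment even where heparin competes well. Clearing it from fibroblasts or their vesicles may brighten cells twofold or more.

She should reset the voltage using a digested tube, ensuring that signals from 0.1 to 5 times control remain linear, including the population's bright tail. A starting treatment is one hour at 37°C with heparinases I and III at 1.2 and 0.6 milliunits/mL. Mock and chondroitinase tubes belong in every run. Digestion should be judged by antibody staining and a known heparan sulfate-dependent ligand, whose binding should mostly disappear.

Using background-subtracted fluorescence, she should take ln(treated/mock) for each independent run, t-test against zero, and back-transform the mean. An increase points to a barrier. Laboratories have not all found one, so she must check it in her suspended cells.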